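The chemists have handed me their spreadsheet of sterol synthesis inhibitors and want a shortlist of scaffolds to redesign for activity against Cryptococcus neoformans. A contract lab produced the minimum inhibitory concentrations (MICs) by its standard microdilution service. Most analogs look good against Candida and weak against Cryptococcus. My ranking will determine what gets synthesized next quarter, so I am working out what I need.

Any ranking I make inherits the conditions behind that cryptococcal column. A standard service incubates in air, whereas the yeast meets about 5% CO2 in the body. That much CO2 increases its triazole susceptibility and can uncover activity in a seemingly inactive lipid synthesis inhibitor. We could spend months fixing molecules that already work.

So I will first order side-by-side runs in air and 5% CO2. The work order will specify a shared inoculum, buffered RPMI with no serum or Tween 80, and 35°C for 72 hours in both incubators. It will also require stable pH, healthy controls in each atmosphere, and complete inhibition as the endpoint.

My spreadsheet will show both MICs and their ratio, air over CO2, with reproducible ratios of at least four flagged. Analogs whose CO2 potency comes close to their Candida potency stay as candidates. Those inactive both ways move down the list. I cannot apply a blanket correction, because the evidence is too narrow to predict how our scaffolds will respond. Each needs measuring.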